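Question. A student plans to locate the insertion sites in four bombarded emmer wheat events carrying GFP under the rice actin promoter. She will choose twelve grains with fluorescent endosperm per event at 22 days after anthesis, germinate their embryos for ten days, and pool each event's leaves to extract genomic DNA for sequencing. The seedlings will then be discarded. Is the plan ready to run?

Model answer. She selects on one part of the grain and harvests another, so we must ask what the two need to have in common. Such selection can fail when it relies on shared gene activity, because an insert may be active in one tissue and silent in its neighbour. In bombarded wheat, fluorescent endosperms overpredict fluorescent seedlings by roughly a tenth, and occasionally a whole family is dark.

Her leaves, however, are wanted only for genomic DNA. The two sperm cells that found the embryo and endosperm are genetically identical, as are the egg and polar nuclei, so both tissues normally inherit the same inserts. A fluorescent endosperm therefore marks a carrier, and a silent carrier supplies the insertion site just as well as an expressing one.

The plan is ready. She should select by endosperm and extract as proposed.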